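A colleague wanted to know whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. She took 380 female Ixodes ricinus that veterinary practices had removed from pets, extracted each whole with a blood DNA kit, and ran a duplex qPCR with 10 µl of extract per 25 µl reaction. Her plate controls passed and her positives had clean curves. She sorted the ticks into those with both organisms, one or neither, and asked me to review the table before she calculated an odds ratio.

Extracts of ticks taken off animals can block qPCR, even when the ticks are flat and the DNA is kit-purified. An affected target tends to vanish altogether, while other extracts give normal Cq values, so her clean curves cannot vouch for her negatives. Losing both targets moves ticks into "neither", and losing one hides a coinfection. Either distorts the odds ratio.

She should hold the analysis and select 40–50 negative extracts covering all hosts and feeding stages. With 10,000 copies of each target per reaction spiked into the master mix, she should test them at 2, 5 and 10 µl beside a spike-only control. She should check Cq, but above all count complete failures separately for each target. Only a volume with no failures is acceptable. Expect about 2 µl per 25 µl, and go lower if needed.

She should then retest in duplicate, at that volume, every tick negative for either organism, and rebuild the table. Laboratories differ on whether they see this problem, so her own spike results must decide.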